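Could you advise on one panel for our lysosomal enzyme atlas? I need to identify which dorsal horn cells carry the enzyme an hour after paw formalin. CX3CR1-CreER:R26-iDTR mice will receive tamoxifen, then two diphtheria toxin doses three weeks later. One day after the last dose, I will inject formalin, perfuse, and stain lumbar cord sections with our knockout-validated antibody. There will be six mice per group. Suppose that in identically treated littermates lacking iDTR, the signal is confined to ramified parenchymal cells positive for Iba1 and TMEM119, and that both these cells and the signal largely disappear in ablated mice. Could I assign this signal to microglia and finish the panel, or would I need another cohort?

If this assignment later proved wrong, the likeliest reason would be that we trusted the ablation to remove only microglia. The three-week wait lets short-lived recombined monocytes be replaced, but perivascular and meningeal macrophages persist and remain sensitive to toxin. They are rich in lysosomes, so loss of signal alone could be pointing us to them. However, we also have the littermates, where the signal is confined to ramified, parenchymal, TMEM119-positive cells. Border macrophages don't fit that description, and an hour is far too short for recruited monocytes to enter the cord and acquire it.

We could also argue that the signal disappears indirectly. Killing microglia provokes cytokine release and astrocyte reactivity, and may alter the response to formalin, so a neuronal enzyme might fall without its host cells dying. But then we should see neuronal staining in the intact littermates, and we have supposed there is none. Those animals received the same tamoxifen and toxin, and they supply the localisation without the disturbance of ablation.

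Could we be looking at something other than the enzyme? Microglial lysosomes autofluoresce, and Fc receptors can bind antibody, and both artefacts would vanish with the cells. Both would also persist in enzyme knockout tissue, so the antibody validation answers that objection. Microglia might have taken up enzyme made elsewhere, as happens with lysosomal proteins, but we are asking which cells carry it, and that holds whatever its origin. Likewise, we would need a saline group only to claim that formalin induced it.

Some residual staining is unsurprising, since recombination and killing are rarely complete. One day leaves little time for repopulation, and six mice per group is adequate for a loss this large.

On those results, we can confidently assign the signal to microglia and finish the panel without another cohort. Report that detectable enzyme in the dorsal horn one hour after formalin is localised to microglia.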